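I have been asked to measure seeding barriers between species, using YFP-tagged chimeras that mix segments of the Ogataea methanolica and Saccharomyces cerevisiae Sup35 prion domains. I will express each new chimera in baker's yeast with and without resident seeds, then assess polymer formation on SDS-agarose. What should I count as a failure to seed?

Normally I would count anything lacking an unheated smear that boils away, but that could invent a barrier. Tagged O. methanolica N-domain polymers partly outlast boiling and won't enter agarose without it, presumably owing to their size. My chimeras might inherit this, or melt like the Saccharomyces parent. Each lysate therefore needs two aliquots in loading buffer, one boiled and one at room temperature, for 7 minutes apiece. Either smear counts, backed by thioflavin T staining plus hexanediol resistance in cells. I will score failed seeding only when neither lane contains polymer.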